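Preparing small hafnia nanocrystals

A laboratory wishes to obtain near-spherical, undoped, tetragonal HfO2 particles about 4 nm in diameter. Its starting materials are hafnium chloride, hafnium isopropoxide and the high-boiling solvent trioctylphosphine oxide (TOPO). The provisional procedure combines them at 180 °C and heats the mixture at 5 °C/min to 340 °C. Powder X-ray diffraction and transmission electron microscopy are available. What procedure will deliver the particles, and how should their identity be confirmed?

For these precursors in TOPO, the temperature at the moment of addition governs both shape and phase. The provisional procedure gives monoclinic rods. Introducing the premixed powder directly at 340 °C gives near-round crystals about 4 nm across. Two preparations that share their ingredients and final temperature are therefore not interchangeable, and the dots require the solvent to be heated first.

1. Inside a glovebox, combine 2 mmol of HfCl4 (0.64 g) with 2 mmol of hafnium isopropoxide (0.95 g as the isopropanol adduct). Seal the mixture in a glass transfer vessel.
2. Place 10 g of TOPO in a 100 mL three-neck flask and degas it under vacuum for one hour at 120 °C.
3. Heat the TOPO under argon to 340 °C. Addition at 390 °C gives dots of the same phase with a slightly smaller average size.
4. With vigorous stirring, tip in all the powder against a counterflow of argon. Perform this step behind a shield in a fume hood, as flammable and corrosive vapors can be released rapidly.
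5. Maintain the temperature and monitor the reaction with aliquots. The ideal duration is still an open question, so begin with two hours.
6. Let the mixture cool to about 80 °C, wash with acetone, and collect the product by centrifugation.

Diffraction from dots made this way indicates the tetragonal phase. Such small crystals give broad peaks, however, so the cubic form is hard to eliminate and some monoclinic particles may be present. Where the distinction between tetragonal and cubic is important, Raman spectroscopy or pair distribution analysis is the next thing to try.

The electron microscope needs particular care, because high-resolution imaging can transform the dots to the monoclinic phase. A monoclinic lattice image consequently does not show that the synthesis failed. Measure size and shape at low electron dose, and accept or reject the batch's phase on its powder X-ray pattern.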